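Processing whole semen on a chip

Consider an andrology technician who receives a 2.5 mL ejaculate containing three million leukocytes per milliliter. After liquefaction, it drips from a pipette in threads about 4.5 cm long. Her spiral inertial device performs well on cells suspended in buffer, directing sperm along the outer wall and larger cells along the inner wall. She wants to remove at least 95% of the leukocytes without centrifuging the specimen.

She should plan for several passes and expect little purification from the first one or two. Dilution alone seems sufficient because it brings the calculated viscosity close to that of buffer. Yet in such a specimen, the great majority of leukocyte-sized particles can initially leave with the sperm. The sperm stream stays put, so a good yield conceals the failure.

The working explanation is that gel-like material persists, gathers along the inner wall, and displaces large particles. Early passes appear to disrupt and remove it, allowing later ones to separate the cells.

She first records the viscosity grade. Threads up to 2 cm indicate low viscosity and should need no conditioning. Threads of 2 to 4 cm are intermediate and can cause interference, and hers, at over 4 cm, is high.

Next she makes 1 mL up to 50 mL. Since each pass keeps about half the liquid, four will leave around 3 mL, with sperm roughly ten times as concentrated as in the diluted feed. Her tubing and chip must hold less than that volume.

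For a trial portion, she adds fluorescent 10-µm beads as leukocyte stand-ins and 6-µm beads as sperm markers. Leaving the pump at its washed-cell setting, she performs four passes, each time discarding the inner collection and reloading the outer.

After every pass she counts sperm and beads and images the channel. Dividing large beads retained by large beads loaded gives that pass's carryover, and multiplying these separate fractions gives the total. Projecting the first fraction across all four would badly understate the eventual cleanup. She stops when the large beads are back at the inner wall and the product is 0.05 or less. If they never return, she must dilute further or accept a prewash.

Finally, she checks real leukocytes by staining, because experience covers few donors and only one geometry. Motility and viability need separate assessment.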